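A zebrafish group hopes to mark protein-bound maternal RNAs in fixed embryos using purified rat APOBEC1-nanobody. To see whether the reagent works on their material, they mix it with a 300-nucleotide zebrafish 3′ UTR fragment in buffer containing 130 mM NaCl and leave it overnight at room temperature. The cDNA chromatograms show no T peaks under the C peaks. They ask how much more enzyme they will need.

The usual approach is to mimic physiological salt and add more enzyme if nothing happens, but salt inhibits this fusion even when enzyme is in excess.

Question 1. What should change instead?

Both salt and temperature should change, since 75 mM NaCl or 25 °C alone can leave traces blank. Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Keep total NaCl near 20 mM, including what arrives with the protein.

Question 2. How will they recognize success?

Sense-strand T/(C+T) should approach 25% at favorable cytosines. Because findings elsewhere are mixed, they should establish their own limit by comparing 20, 50, 75 and 150 mM NaCl against an enzyme-free sample.

Question 3. How can the inhibition help in embryos?

It prevents premature marking. Binding and washing in phosphate-buffered saline on ice keeps the fusion quiet. Two cold low-salt rinses, followed by a night in that buffer at 37 °C, restore editing once it is in place.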